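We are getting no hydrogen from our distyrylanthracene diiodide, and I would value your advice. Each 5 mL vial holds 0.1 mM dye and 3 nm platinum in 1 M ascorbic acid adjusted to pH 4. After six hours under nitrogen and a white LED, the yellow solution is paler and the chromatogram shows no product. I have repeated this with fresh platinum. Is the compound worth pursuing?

Yes, but test it assembled. Despite the high ionic strength, excess ascorbate probably displaces the dye's own iodide, leaving dissolved molecules that bleach unproductively. Include 125 µL of 1 M sodium iodide in each final 5 mL, added last, to give 25 mM. Platinum remains active at this level. Check that particles appear and that further iodide no longer increases fluorescence, then irradiate alongside a water-only addition. Use the aggregates as formed, because annealed crystals can yield about a tenth as much. That estimate has little replication, so compare both if heating matters to you.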